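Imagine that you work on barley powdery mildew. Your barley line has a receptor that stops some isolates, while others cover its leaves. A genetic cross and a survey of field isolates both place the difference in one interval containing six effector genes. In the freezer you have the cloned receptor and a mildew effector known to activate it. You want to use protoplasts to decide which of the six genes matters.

Now, what have those two maps told you? They have told you where the isolates differ. Suppose every isolate makes the activating effector, and the successful ones also make something that blocks the response. Both maps will land on the blocker. Put that blocker into cells with only the receptor, and nothing happens. You cannot test a brake on a parked car.

So ask whether your effector lies elsewhere and is intact and expressed in the successful isolates. Then put three components together in your very first screen: receptor, a constant amount of effector, and each candidate allele from each kind of isolate. Call that viability signal S. From the same protoplast batch, measure receptor alone, B, and receptor plus effector, D, topping up with neutral DNA. Calculate (S − D)/(B − D). Zero means no rescue, and one means full rescue.

You want rescue, even incomplete, from the successful isolate's allele only, with no effect on baseline or receptor-free wells. Keep the simple receptor and candidate pairs too. We do not know how common suppressors are, and those pairs will catch ordinary recognition.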